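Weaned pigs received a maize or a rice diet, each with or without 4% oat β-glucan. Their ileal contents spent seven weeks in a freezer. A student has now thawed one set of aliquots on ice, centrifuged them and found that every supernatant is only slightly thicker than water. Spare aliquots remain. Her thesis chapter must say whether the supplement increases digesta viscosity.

**1. Can she conclude that the supplement did nothing?**

She cannot. After freezing and thawing, even strongly thickening β-glucan can read like a control. The likely, though unconfirmed, explanation is that it forms aggregates that stay undissolved in the cold.

**2. What should she do with the spares?**

She should thaw, mix and centrifuge them (12,000 × g, 10 minutes), then split each supernatant. One portion stays unheated, while the other is sealed, held at 80°C for 10 minutes, mixed and cooled. She then measures both at one temperature and shear rate. Controls need the same handling because heating makes them about twice as viscous.

**3. What should her chapter report?**

It should show both sets of readings and give the effect as heated oat minus heated control, separately for maize and rice, with statistical tests on a log scale. This represents the thickening that heat can recover. Whether it matches conditions inside the pig is uncertain, and she would need fresh, unheated digesta to find out.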